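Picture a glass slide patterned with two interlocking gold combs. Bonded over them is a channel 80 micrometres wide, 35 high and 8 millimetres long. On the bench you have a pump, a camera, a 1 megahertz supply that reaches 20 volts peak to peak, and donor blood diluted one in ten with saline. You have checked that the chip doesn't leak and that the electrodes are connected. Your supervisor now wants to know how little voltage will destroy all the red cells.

Nearly everyone begins by halting the pump, focusing on one cell and raising the voltage. But that cell is free to move. In salty liquid at this frequency it is pushed towards weaker field, an effect called negative dielectrophoresis. The field peaks at the borders of each gold strip, so the cell slides to the middle and sits in relative safety. You overshoot the voltage you need, or never find one, or wait until you have cooked it. A current of liquid denies it that refuge by carrying it over one border after another.

So we leave the liquid moving and compare what goes in with what comes out. First, work out the speed, which is flow rate divided by cross-sectional area. Here, 20 microlitres an hour gives about 2 millimetres a second. Length divided by speed gives a four-second passage.

Next, pump for ten seconds or more with the supply off, until whole cells leave steadily. Turn on all 20 volts and film the entrance and exit, preferably where the channel broadens. Wait several passages, because cells beside the walls run late.

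What counts as complete? Cells are still streaming in, and not even a streak comes out. Ignore those already glued to the walls, but do check that the missing cells aren't collecting on the combs. Switch off, and they should reappear. Let everything cool, drop a volt, and go again until some get through. Then change the speed and repeat. Your answer is a curve of lowest successful voltage, rising with speed, labelled with the chip's dimensions.

All along, watch the outlet temperature. A minute can be enough to reach 55 Celsius, where heat alone ruptures red cells, so work briefly and reject anything approaching 50. Finally, this picture rests largely on visual observation in a narrow range of conditions. Test your endpoint by putting the effluent in a counting chamber.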